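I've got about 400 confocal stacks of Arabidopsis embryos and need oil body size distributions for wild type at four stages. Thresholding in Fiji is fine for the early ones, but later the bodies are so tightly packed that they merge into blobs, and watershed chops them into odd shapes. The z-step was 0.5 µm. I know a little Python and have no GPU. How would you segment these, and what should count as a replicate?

I'd use Cellpose in 2D on a few planes per stack. It handles touching round objects much better than thresholding, and 2D is manageable on a CPU. Oil bodies are often only 0.5 to 2 µm across, so your z-step samples them too sparsely for trustworthy 3D volumes anyway.

Pick three to five planes in a consistent tissue and depth range, spaced further apart than your largest bodies to avoid double counting. Start with the cyto3 model in Cellpose 3, which is much lighter on a CPU than Cellpose-SAM. Set the diameter from hand measurements at each stage, leave the flow threshold at 0.4, and upsample if bodies are under about 10 pixels wide. If the masks are poor, correct 10 to 20 crops spanning all stages and fine-tune, using a free Colab GPU if needed. Time ten stacks, then batch the rest overnight, saving as you go.

Use the same pipeline for all four stages so that a change of method can't masquerade as development. Check counts and diameters against separate, hand-annotated crops from each stage. Export equivalent diameters with scikit-image's regionprops_table, excluding objects touching the image edge. Report these as cross-section diameters, since planes cut bodies off-centre and catch large ones more often.

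StarDist is a good alternative for uniformly round bodies. In Fiji, try marker-controlled watershed in MorphoLibJ, seeded from lightly smoothed intensity maxima. If you can't see boundaries by eye, though, report stained area fraction and use Airyscan or TEM on a subset for sizes.

Your replicate is the mother plant, ideally five or more per stage across independent sowings. Embryos and oil bodies are subsamples. Calculate the median and 90th percentile for each embryo, then compare plant averages, or fit a mixed model to log diameter with embryo nested within plant. Plot one distribution per plant. If plant identity wasn't recorded, use independent harvests, or failing that embryos, and state that limitation.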